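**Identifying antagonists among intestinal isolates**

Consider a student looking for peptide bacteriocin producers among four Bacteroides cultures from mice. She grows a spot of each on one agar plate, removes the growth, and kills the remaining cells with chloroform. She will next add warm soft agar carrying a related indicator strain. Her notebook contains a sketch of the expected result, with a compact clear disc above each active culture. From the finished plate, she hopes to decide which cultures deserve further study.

Her sketch should also show streaks and scattered islands of clearing, some far from any spot. Poor diffusion can leave a peptide at the surface, where flowing soft agar appears to pick it up. Expecting only discs, she might discard true activity as damage or credit a culture that merely lay downstream.

She should outline the growth sites, ideally before clearing them, and pour steadily from a recorded point. After incubation, she should note footprint clearing, trails, and islands separately. A culture overlapped by a passing trail or island remains undecided, and an island cannot be assigned by nearness.

Identification depends chiefly on growing each candidate alone, or all four if the origin is ambiguous, beside a control plate lacking any producer. A true producer inhibits again, although its pattern may differ. The extent of irregular clearing is no measure of potency.

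How often and how far such material travels is unknown, and the mechanism is inferred. She can test it by pouring replicates from opposite sides. Trails should follow the flow, and control lawns should remain whole.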